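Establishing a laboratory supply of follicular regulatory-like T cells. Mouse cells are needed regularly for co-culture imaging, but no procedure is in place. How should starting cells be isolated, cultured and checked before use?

I'd make them from naive CD4 cells in one TGF-β culture, which induces both FoxP3 and CXCR5. There is no standard Tfr protocol, so pilot these conditions first.

Pool spleen and lymph nodes from a 6 to 12 week old FoxP3 reporter mouse, enrich CD4 cells by negative selection, and sort live CD4+CD62L+CD44-low, CD25-negative, reporter-negative cells.

Coat flat-bottom 96-well plates overnight at 4°C with anti-CD3 and anti-CD28 at 2 µg/ml each. Seed 40,000 cells in 200 µl RPMI with 10% FBS, glutamine, HEPES, antibiotics and 50 µM 2-mercaptoethanol. Include 5 ng/ml TGF-β and 10 µg/ml each of anti-IFN-γ and anti-IL-4, titrating as needed. Add these at seeding, since late TGF-β gives little CXCR5, and culture for 3.5 days without replating. Plan on roughly 40% double-positives.

The cells' own IL-2 supports FoxP3 while permitting CXCR5. Adding IL-2 suppresses CXCR5, while anti-IL-2 or IL-6 plus IL-21 erodes FoxP3. Use no-TGF-β, added IL-2 and IL-6 plus IL-21 wells only as controls.

Check each batch for viability, CD4, intracellular FoxP3, CXCR5, PD-1, Bcl6, GITR and low CD25, using FMOs and immunised lymph node as a reference. Stain CXCR5 before fixation. Sort the CXCR5+ reporter-positive fraction, require over 80% viability and FoxP3 positivity, and rest it for a few hours before imaging. Confirm initially that it migrates towards CXCL13 and suppresses Tfh-driven B cell responses.

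If stability matters most, or you lack a reporter, sort Tregs (reporter-positive or CD25-high, over 90% FoxP3+), which hold FoxP3 even in IL-6. Expect a few hundred thousand. Expand 50,000 to 100,000 per well with 500 to 1,000 U/ml IL-2 for four to five days, moving them off the antibody on day 3. Wash and restimulate for two to three days with TGF-β plus IL-6 and IL-21 at 20 ng/ml each, comparing 0, 10 and 50 U/ml IL-2. If authenticity matters most, or CXCR5 stays low, sort Tfr cells from draining nodes seven to ten days after immunisation, accepting only thousands per mouse.

Choose a reporter that leaves your imaging channels free, and freeze spare cells so that a failed sort doesn't cost you a session.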